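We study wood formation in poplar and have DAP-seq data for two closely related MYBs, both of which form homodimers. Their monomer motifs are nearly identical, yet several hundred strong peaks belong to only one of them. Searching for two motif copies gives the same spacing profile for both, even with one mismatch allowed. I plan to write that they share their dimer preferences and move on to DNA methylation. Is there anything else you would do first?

I would test the tight arrangements first. When half-sites sit about 0–1 bp apart, one can take on base preferences so different that a one-mismatch search still misses it. Your profiles could therefore omit one paralog's commonest dimeric site. Thorough validation of such drastic changes is scarce, so treat this as a possibility to check in each protein.

Run high-throughput SELEX on both full-length proteins with long random inserts. Build matrices covering entire dimeric sites from enriched seeds and their single-mismatch neighbors. Above all, leave both halves free to differ from the monomer, and allow several matrices per arrangement.

Scan each peak set at p = 0.00001 and divide the hits by those in shuffled peaks. Where a half looks unusual, change its informative bases in the matrix and scan again. Unless matches fall sharply, the ordinary half may be carrying the signal. See whether surviving motifs concentrate in the paralog-specific peaks, then compare both proteins by gel shift with dimeric and single-site probes. If all learned halves match the monomer, your counts should stand.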